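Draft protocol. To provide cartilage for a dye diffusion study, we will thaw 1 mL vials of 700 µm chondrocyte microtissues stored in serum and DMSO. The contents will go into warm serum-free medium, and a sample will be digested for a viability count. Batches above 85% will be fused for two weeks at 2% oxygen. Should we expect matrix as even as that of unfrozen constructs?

Comments. Digestion mixes cells from every depth into one number. Whenever a small compartment is measured together with a large, unaffected one, even its complete failure barely registers. Whole-cell assays miss the regulator DLC1 in this way: it suppresses the signalling protein Rho at a cell's bottom membrane, while active Rho elsewhere keeps the total up.

Our small compartment is the outer cell layer, which forms every joint. With its outer 10 µm dead, a microtissue would still score about 92%. We could then mistake diffusion through faulty joints for a property of normal cartilage.

Do not expect even matrix. Removing DMSO and protein together can kill surface cells, presumably by oncotic shock, a sudden drop in the osmotic pressure of proteins. The resulting glycosaminoglycan-poor seams can outlast the fortnight. Revise the thaw, using warm solutions:

1. Wash each vial's contents in 10 mL of DMSO-free medium containing 90% serum.
2. Soak for five minutes in 50% serum, then five in 10%.
3. Wash and resuspend in serum-free medium.
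4. Image intact samples with a live/dead stain before fusing the rest.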